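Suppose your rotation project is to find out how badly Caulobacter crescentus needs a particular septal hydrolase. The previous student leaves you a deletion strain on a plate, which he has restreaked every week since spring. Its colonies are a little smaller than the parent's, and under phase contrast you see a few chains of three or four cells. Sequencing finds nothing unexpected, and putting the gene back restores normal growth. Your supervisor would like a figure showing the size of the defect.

Make the deletion again, and compare the fresh mutants with their own descendants before you draw that figure. A mutant that cannot separate properly may recover much of its growth and lose its longest chains in roughly five passages, while sequencing reveals no suppressor. Your inherited plate has had months. Complementation ties the remaining defect to the gene, but it cannot tell you how large that defect once was.

So pick several independent colonies, including the tiny, sticky ones, and freeze them at once. Record growth on plates, texture and chain lengths straight away. Counting from construction, take them and the parent through as many passages as the old strain had, and at least five. Freeze samples along the way, then examine early and late stocks together with little regrowth. Watch the longest chains and clumps, because short chains can occur at both stages.

If the defect shrinks, show both states with passage numbers, and treat the earliest as your best estimate. We have only qualitative evidence from one species for this behavior, so your comparison is how you learn whether Caulobacter does it.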